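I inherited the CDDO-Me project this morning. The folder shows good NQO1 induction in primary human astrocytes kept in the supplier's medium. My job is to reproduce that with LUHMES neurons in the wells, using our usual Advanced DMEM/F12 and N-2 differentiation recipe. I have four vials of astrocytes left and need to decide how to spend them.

That base worries me. It can raise astrocytic Nrf2 even without neurons, cAMP or GDNF, so I should expect roughly no induction over vehicle. Neither dropping those supplements nor adding wells would fix that. My first vial goes to astrocytes alone in supplier's medium, our recipe and Neurobasal/B-27, with vehicle or 10 nM CDDO-Me for 30 hours. I'll compare the vehicle activities directly. If our recipe lifts the baseline and flattens induction, I'll switch bases. Neurobasal/B-27 has only thin, astrocyte-only support, so I'll then verify differentiation and induction in co-culture.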